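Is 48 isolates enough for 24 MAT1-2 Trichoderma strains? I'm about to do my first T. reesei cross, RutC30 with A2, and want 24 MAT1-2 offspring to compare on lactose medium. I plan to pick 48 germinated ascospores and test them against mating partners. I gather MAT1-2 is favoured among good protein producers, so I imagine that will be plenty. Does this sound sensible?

Only about a quarter of the progeny recovered from RutC30 × A2 are MAT1-2, and that remains true when you pick every spore that germinates. Your 48 isolates should therefore contain about 12 of the strains you want. You need nearer 130.

What you heard about good producers is a comparison with that low background. The proportion of MAT1-2 climbs with secretion, yet MAT1-1 still predominates among the best third. It tells you nothing encouraging about a plate of unselected germlings.

Here is how I would organize the work.

1. Divide the number wanted by its share of all recovered progeny. For you, 24 ÷ 0.25 = 96.
2. Add a cushion, because 96 is merely the number that yields 24 on average. With 130 isolates you expect 32 or 33, with a standard deviation of about five. That puts your chance of at least 24 a little above 95%, so long as the quarter holds for your plates.
3. Spread the ascospores thinly and take all the germlings on each plate you use. Keep going until you have 130 growing cultures.
4. Pair each with female-fertile testers of both mating types, or use PCR. Run RutC30 and A2 alongside them to confirm that the typing works.

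You may wonder where the missing spores go. That is an open question. They could be dying from linked defects in the mutagenized parent, or an incompatibility between the lineages could be involved. Counting mating types won't settle it, and you can plan without knowing.

If you later switch to another mutagenized, rearranged or distantly related parent, type about 100 unselected offspring to get that pair's own figure. For the cross you have now, pour enough plates for 130 viable isolates.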